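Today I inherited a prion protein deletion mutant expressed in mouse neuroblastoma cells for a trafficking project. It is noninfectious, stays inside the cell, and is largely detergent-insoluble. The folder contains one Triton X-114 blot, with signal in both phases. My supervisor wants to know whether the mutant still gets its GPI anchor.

That aqueous band cannot tell me the anchor is missing. Aggregates probably hide their lipid, so I need to unfold everything before splitting the sample. Treating only the detergent phase would leave the doubtful material untested.

I will mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine and wait 45 minutes. Next come 150 µL of 2% and 1,000 µL of 0.1% detergent in PBS.

Could I add the phospholipase PIPLC now? No, because roughly 0.5 M guanidine remains, enough to risk a false negative. I will warm to 37°C, spin unchilled, and remove all the upper layer. Adding 550 µL of 0.1% detergent to the remaining 50 µL brings guanidine near 0.04 M.

After chilling until clear, I will incubate with or without 8 U PIPLC for 2.5 hours at room temperature, separate, and blot. Depletion from detergent is my evidence, since cleaved protein sticks poorly to PVDF. The enzyme's guanidine tolerance is uncertain, so I will reprobe for an endogenous anchored protein and add a wash if it stays put.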